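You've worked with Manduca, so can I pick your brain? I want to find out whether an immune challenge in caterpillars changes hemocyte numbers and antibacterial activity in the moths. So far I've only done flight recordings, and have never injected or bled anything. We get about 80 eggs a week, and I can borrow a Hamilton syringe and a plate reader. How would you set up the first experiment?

I'd start with four groups: untouched, sterile PBS, heat-killed E. coli in PBS, and a live, harmless lab strain of E. coli in PBS. Dead bacteria may be cleared too early to affect the adult. That's uncertain in Manduca, but the live group guards against a misleading negative. Randomly assign 15 larvae to each and repeat over three weekly cohorts. Allow about six to seven weeks from egg to moth at 26°C, with 17 hours of light to prevent diapause. Meanwhile, practice on spares, especially moths, which are much harder to bleed.

Chill day-one or day-two fifth instars on ice for 15 minutes, wipe with ethanol, and inject 10 µl containing about ten million washed cells shallowly at a proleg base. Try the live dose on spares first, and lower it if they fail to pupate. Pause before withdrawing to limit leakage. Bleed a few extras from a snipped horn at 24 hours to confirm that antibacterial activity rose.

Sample moths two days after emergence. Chill them, remove some dorsal abdominal scales, nick between segments, and collect with a capillary into a cold tube. Immediately dilute 5 µl in cold anticoagulant saline and count it blind in a hemocytometer. Plate a little too, since surviving E. coli could still be driving any response. Spin the rest with a little phenylthiourea to stop blackening, and freeze the plasma.

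For activity, mix 10 µl plasma with 90 µl dilute E. coli in broth and follow OD600 overnight, including plasma-free controls with matching phenylthiourea. If plasma is scarce or cloudy, measure inhibition zones on seeded agar instead.

Record sex, pupal mass and deaths. This tests lasting baseline changes, so to test for a stronger second response, next inject half the moths a day before bleeding.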